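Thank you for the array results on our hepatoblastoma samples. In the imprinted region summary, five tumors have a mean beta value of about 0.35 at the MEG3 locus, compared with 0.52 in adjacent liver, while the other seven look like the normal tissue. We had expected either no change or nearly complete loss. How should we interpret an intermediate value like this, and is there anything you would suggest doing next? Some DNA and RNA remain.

Most likely, only some cells have lost MEG3 methylation, a recognized change in hepatoblastoma. Your values fit complete loss in about a third of cells, reflecting either a subclone or dilution by normal tissue.

I would check in this order:

1. Inspect individual probes. A uniform drop supports mixed cells. If only some fall, rescore using just the MEG3 promoter DMR.
2. Compare with tumor purity. High purity favors a subclone, while low purity calls for macrodissection.
3. Check 14q32 copy number from the array, since paternal loss or maternal gain also lowers methylation. Copy-neutral changes require SNP typing.
4. Confirm by bisulfite amplicon sequencing, and run RT-qPCR for MEG3 and DLK1 in all twelve tumors and adjacent liver. Biallelic MEG3 expression at a heterozygous SNP would establish loss of imprinting.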